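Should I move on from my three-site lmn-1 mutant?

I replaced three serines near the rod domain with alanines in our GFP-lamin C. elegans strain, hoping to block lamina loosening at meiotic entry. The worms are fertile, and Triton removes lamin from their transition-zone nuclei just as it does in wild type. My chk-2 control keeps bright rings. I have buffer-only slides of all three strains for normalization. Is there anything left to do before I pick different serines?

Yes, those buffer-only gonads could change your answer. At meiotic entry, some lamin normally moves from the rim into the nuclear interior. A partial mutant can lose much of that shift and still wash out in Triton, possibly because its remaining sites supply enough phosphorylation for extraction. Using untreated gonads only for normalization leaves that defect unseen.

In each untreated gonad, find the mitotic region and the crescent-shaped nuclei of the transition zone. Take one confocal plane through each nucleus's equator, with enough exposure to lift the interior above background. Don't project stacks, since that puts rim signal into the middle.

From mean intensities, work out Q = (rim − background)/(interior − background) per nucleus. Then get D = mean transition-zone Q/mean mitotic Q per gonad. Expect wild type below 1. Test mutant D against wild-type D directly, counting gonads as your replicates, and use a pilot to decide how many you need. All three strains should carry the identical tag.

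Keep extraction beside it. Use five minutes in 0.5% Triton X-100 in PBS, fix for ten in 2% formaldehyde, wash, and image within a day. Report each gonad's meiotic rim as a percentage of its mitotic rim. Wild type should lose signal early and be resistant again by mid-pachytene, while chk-2 stays bright.

If your D moves toward 1 while extraction remains normal, your serines contribute, probably with others. Raised D plus resistance would mean a strong impairment. If neither differs, say "no detectable effect" and try larger combinations before abandoning them.

Healthy worms settle little, as even eight-site mutants are viable. Look instead for extra peripheral heterochromatin, or abnormal diakinesis chromosomes after crossing in nonphosphorylatable SUN-1. The ratio has been tried on few mutants and has no accepted threshold, so judge it against your own controls. Neither assay demonstrates phosphorylation or measures stiffness.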